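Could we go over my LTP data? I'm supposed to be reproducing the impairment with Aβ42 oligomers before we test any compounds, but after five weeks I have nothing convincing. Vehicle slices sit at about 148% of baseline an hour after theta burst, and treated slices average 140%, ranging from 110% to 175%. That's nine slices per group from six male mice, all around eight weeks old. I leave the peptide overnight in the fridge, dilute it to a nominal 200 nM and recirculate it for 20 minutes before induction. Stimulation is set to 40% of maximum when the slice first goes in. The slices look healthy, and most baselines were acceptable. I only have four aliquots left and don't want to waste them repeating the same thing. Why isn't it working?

My best bet is too little active oligomer reaching the slice. A nominal 200 nM for 20 minutes is marginal, given variable aggregation and losses to tubing.

Spend one aliquot on 500 nM for 40 to 60 minutes before induction, using low-binding tubes, short lines and same-mouse vehicle controls. Check a sample by size exclusion or native gel, and remake it if it's mostly monomer or large aggregates.

Next, responses often grow as slices settle, so set your 40% after 20 to 30 minutes, and reject baselines drifting over 5%. Reanalyzing your existing data that way, blinded, costs no peptide.

Strong theta burst can also mask impairment, so use a single train. If verified oligomers still do nothing, try a fresh lot or a preparation that works in another lab.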